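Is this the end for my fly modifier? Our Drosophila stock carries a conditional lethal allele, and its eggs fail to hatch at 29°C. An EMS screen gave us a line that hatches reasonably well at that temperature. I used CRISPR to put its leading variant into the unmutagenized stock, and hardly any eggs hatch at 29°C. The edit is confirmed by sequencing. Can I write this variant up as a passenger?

Best answer: Not yet. Other EMS variants may have helped your line survive, so a real suppressor alone could leave embryos just short of hatching at 29°C. Lower the temperature in 0.5°C steps until the parental stock starts to hatch. Compare the fraction hatching in the parental, edited and EMS lines side by side at every step, because the useful window may be only half a degree wide. Rescue only at milder temperatures indicates partial suppression. Call it a passenger only if that fails too and reverting it in the EMS line changes nothing.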